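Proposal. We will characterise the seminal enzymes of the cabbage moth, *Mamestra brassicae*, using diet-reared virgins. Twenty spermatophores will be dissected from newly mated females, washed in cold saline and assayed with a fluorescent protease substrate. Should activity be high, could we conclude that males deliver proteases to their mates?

Review. Not yet, because the object is credited to one animal but assembled inside another. Washing may leave some of the host's secretions behind, and an activity assay cannot tell whose enzyme it measures. Any female protease would inflate the male's apparent contribution.

Dissection may be avoidable. In *Spodoptera exigua*, a male whose mate is removed after five minutes completes his spermatophore outside her. An accessory gland protein is cleaved even then, which suggests that he supplies a protease.

Why he continues is unknown, so test your species first. Ease a few pairs apart at five minutes, wait until growth stops, and compare bulb, neck and filling with natural specimens. If they are complete, assay them promptly without inhibitors, alongside virgin tracts of both sexes. Activity in the externally formed spermatophores would support your claim. If the males stop, dissect immediately after mating and leave the enzyme's origin open.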